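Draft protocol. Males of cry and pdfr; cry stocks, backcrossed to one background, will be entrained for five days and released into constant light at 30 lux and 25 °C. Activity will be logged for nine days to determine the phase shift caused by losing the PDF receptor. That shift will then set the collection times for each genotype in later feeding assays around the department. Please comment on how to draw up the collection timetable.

Comments. Genetic background is the customary objection, and the backcrossing answers it.

The weaker point is that an offset obtained in one environment will be carried into others as a constant. When one strain responds to an ambient condition and its control does not, the offset changes from room to room, even though the control stays reassuringly punctual.

Here the condition is brightness. Flies without CRY still see, and removing PDF signaling makes their phase depend on intensity, by an unsettled mechanism. Expect pdfr; cry flies to lag by several hours at 30 lux and hardly at all near 1,000, while cry flies stay almost fixed. In cry Pdf flies the lag even becomes a lead. In a bright assay room, your timetable could have you collecting mutants hours after their peak, and mistaking a sampling error for a feeding phenotype.

Establish the offset across intensities before scheduling anything:

1. Run about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes. Match entrainment and temperature, and note the lamp type.
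2. Take fitted cosine peaks on day two, before the mutant rhythms fade, and report period and rhythmicity too.
3. Calculate the difference between circular means at each intensity, then repeat the series, allowing for two or three hours of variation between runs.
4. Schedule collections for day two, under the same lamps and at a tested intensity, using only the offset measured there.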